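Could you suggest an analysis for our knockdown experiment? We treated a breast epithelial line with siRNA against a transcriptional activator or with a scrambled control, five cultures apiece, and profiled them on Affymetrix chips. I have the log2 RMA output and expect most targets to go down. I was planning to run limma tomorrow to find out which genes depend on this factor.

Plot group difference against average expression before running limma. Mostly one-way regulation can leave RMA values skewed by intensity, and that skew can supply most of your hits.

If the trend departs from zero, remove control probes and rank genes within chips. Eliminate those with the greatest across-chip rank variance in four equal batches, re-ranking between batches, until 5,000 remain. Let r be each gene's 25%-trimmed mean. On those genes alone, fit each chip's x − r against (x + r)/2 with lowess, span 0.25. Subtract the curve from all genes, confirm flatness, and proceed.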